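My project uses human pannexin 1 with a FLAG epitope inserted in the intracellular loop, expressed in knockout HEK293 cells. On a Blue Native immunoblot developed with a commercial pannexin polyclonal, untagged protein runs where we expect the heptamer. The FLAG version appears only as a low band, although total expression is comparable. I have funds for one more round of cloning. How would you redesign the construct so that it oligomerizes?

Hold off on cloning, because this construct may already oligomerize. Polyclonal sera often depend on a few epitopes. If FLAG disrupts one and assembly buries others, you could see loose subunits clearly and miss every heptamer.

Begin by verifying membrane delivery and detergent solubility, since protein left in the pellet never enters the gel.

Then do the two decisive experiments. First, probe duplicate native blots of one lysate for pannexin and for FLAG, alongside knockout cells, untagged protein and a functional construct tagged elsewhere. Try several exposures and antibody concentrations, as native detection may need far more antibody than your SDS protocol. Second, compare currents or dye uptake with wild-type and knockout cells, ideally near native expression. You need this because anti-FLAG can also miss the complex.

If either antibody specifically detects heptamers, some form, though intensity will not tell you what fraction. If activity persists without that band, try an SDS second dimension before probing, a reasonable but unvalidated check. Redesign for assembly when both probes show only small species and activity is correspondingly altered.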